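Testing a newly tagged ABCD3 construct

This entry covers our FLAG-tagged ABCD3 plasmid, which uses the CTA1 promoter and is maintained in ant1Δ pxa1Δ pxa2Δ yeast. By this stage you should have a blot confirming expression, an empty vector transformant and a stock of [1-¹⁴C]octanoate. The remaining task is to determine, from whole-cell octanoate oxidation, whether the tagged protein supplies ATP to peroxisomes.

Most people reach for oleate medium because it induces peroxisomes strongly. However, the oleoyl-CoA it produces seems to compete with ATP for ABCD3, making a functional construct look dead.

1. Keep both strains in selective 0.5% glucose for 24 hours or more so that they start alike.
2. Transfer them to 2% ethanol medium overnight at 28°C, with no fatty acids or Tween 80, an oleate ester. This is the decisive step, because it avoids the competing substrate while preserving adequate β-oxidation.
3. Wash into 9 g/L NaCl without glucose and adjust to OD600 1 to equalize input.
4. Dilute tenfold into saline with 50 mM MES (pH 6) and 10 µM labelled octanoate. Seal to retain CO₂ and incubate for one hour at 28°C.
5. Add perchloric acid to stop metabolism, then collect CO₂ in NaOH overnight.
6. Compare strains using (labelled CO₂ + acid-soluble products) / (time × cell number), since label enters both fractions.
7. Follow up positives with an oleate-supplemented culture and a peroxisomal ATP sensor, because both competition and ATP delivery by ABCD3 are still inferences.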